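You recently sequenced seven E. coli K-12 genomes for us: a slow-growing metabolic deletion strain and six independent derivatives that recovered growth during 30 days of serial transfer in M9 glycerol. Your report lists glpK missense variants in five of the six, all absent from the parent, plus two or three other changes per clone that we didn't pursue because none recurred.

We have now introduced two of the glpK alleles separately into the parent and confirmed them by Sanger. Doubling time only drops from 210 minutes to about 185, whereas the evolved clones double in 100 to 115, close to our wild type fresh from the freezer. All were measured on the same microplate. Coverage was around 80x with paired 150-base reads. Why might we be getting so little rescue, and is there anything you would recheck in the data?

Most likely, glpK is a general adaptation to glycerol, and the main suppressor of your deletion is something else. Mutations in glpK arise routinely when wild-type K-12 is evolved in glycerol minimal medium, so they would recur and give a modest gain regardless of your deletion.

I'd consider these explanations, in order:

1. The suppressor is a structural change missing from the variant list. Amplifications and IS insertions often boost a substitute enzyme or disable a repressor, and small-variant callers usually miss them. Your reads are ample for reanalysis with breseq, which reports new junctions. I'd also plot each clone's depth against the parent's, since duplications between rRNA operons or IS copies may show only as a step in coverage. Confirm insertions by PCR and amplifications by qPCR.

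2. The changes you set aside converge on one function. Different genes can open the same bypass, so regroup them by operon, pathway and regulator, including intergenic changes. Start with the sixth clone, which recovered without a called glpK variant.

3. Rescue needs glpK together with another mutation. Test each candidate in both the parent and your glpK reconstructions. Restoring wild-type glpK in an evolved clone will show how much it contributes there.

Do the reanalysis first, as it needs no new samples. Meanwhile, put one glpK allele into your wild type. A similar reduction in doubling time, around 12%, would support ordinary glycerol adaptation. That strain is also a fairer benchmark than the unadapted freezer stock, which may make the recovery look more complete than it is.

If an amplification appears, express its best candidate gene from a low-copy plasmid in the parent. Work from the original frozen clones and keep them in M9 glycerol, because amplifications collapse readily without selection.

If nothing emerges, use long reads on the parent and two clones, or map the rescue by P1 transduction. Next time, evolve wild-type lines alongside to flag adaptations to the medium.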